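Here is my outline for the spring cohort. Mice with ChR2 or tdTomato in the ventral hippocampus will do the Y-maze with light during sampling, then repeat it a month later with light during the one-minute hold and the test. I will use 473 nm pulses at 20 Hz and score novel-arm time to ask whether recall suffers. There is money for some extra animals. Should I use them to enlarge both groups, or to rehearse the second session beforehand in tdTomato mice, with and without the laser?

Spend them on the rehearsal. Expect your tdTomato mice to divide their time evenly between the goal arms in that second session, even if they do well in the first. Light during the hold and test is probably to blame, although reuse of the maze remains possible. Bigger groups would only measure a chance-level baseline more precisely.

Take the extra mice through the first session and the month's wait. Then tether them all, run laser-on and laser-off animals side by side, and ask whether each group exceeds 50%.

- Should both do so clearly, size the spring cohort from the laser-on margin.
- Should only the laser-off mice do so, try an opaque cover over the connector and implant and rehearse again. A cover should help only if the mice are reacting to visible light.
- Should neither do so, restore preference by examining the task, tether and retesting, then repeat the laser comparison.

I support the second session only once laser-on controls clearly prefer the novel arm. Until then, schedule just the encoding session.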